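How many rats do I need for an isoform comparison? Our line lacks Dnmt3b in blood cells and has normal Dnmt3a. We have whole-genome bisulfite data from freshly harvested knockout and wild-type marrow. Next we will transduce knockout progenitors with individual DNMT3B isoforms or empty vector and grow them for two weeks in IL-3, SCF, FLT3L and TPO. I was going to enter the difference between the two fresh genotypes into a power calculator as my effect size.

That effect size is probably too large, because your empty-vector cells are unlikely to stay where they started. Hypomethylated mouse progenitors with working DNMT3A regain some methylation in this medium unaided. This holds for Dnmt3b knockouts and even dominant-negative Dnmt3a R878H heterozygotes, while Dnmt3a knockouts change little. Sustained high DNMT3A expression is the likely cause, and your rats still have that enzyme.

1. Call hypomethylated regions from your fresh data, and keep that list for all cultured samples. Call the knockout mean M and the wild-type mean W.

2. Grow an empty-vector pilot for the entire two weeks. The share of the gap closed by culture is f = (pilot − M)/(W − M). If you must order animals first, assume 0.25 to 0.5 and plan on 0.5. That range is only a guess.

3. Predict the control as C = M + f(W − M). The most an isoform is likely to add is W − C.

4. Give the calculator the expected difference between treatment and C. This step matters most. With the same variance and a wild-type endpoint, animal numbers scale by about 1/(1 − f)². If culture closes half the gap, you need roughly four times as many rats.

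5. At harvest, replace the predicted C with the measured empty-vector mean from the same day, and express each isoform's contribution as (treated − C)/(W − C).

6. Include wild-type DNMT3A as a positive control, and test the isoforms in Dnmt3a-null cells too. DNMT3B3 should fail there, since it acts as a cofactor for DNMT3A. If the null controls themselves gain methylation, look for reads over the deleted exons, which would reveal cells that escaped deletion.

The expectation rests on few mouse replicates in one culture system, so let your own pilot decide the value for rats.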